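Can something be removed without effect and still have been doing a job?

Bacteria lacking their receptor for the iron-carrying protein transferrin can grow normally on it when iron restriction is mild. Another transporter probably collects iron that the protein lets go, so the receptor looks unnecessary.

A soil bacterium missing the first gene for an antibiotic can still protect roots, probably by finishing the compound from an intermediate found nearby. Both tests record success without showing how it was achieved.

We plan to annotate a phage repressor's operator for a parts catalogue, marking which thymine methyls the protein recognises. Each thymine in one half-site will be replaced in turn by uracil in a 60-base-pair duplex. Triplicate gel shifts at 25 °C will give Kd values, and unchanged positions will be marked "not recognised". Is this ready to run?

This plan also subtracts one part and scores only an outcome that something else could sustain.

| Removed | Scored | Probable substitute |
|---|---|---|
| Receptor | Growth | Another transporter |
| First enzyme | Root protection | Outside intermediate |
| Methyl | Affinity | Rearranged complex |

A recognised methyl could therefore be catalogued as ignored, although the evidence for this is limited to one position in one repressor.

The plan needs additions, because uracil can leave Kd almost unchanged at a recognised methyl, apparently by letting the protein distort the DNA and recover energy. Order C:G and 5-methyl-C:G versions too, and measure all four affinities. Footprint the thymine, uracil and methylcytosine duplexes with DNase I, free and saturated with repressor. Methylcytosine rescue with a normal footprint supports recognition. Reserve "probably not recognised" for positions where neither pair differs, binding stays specific and the footprints match.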